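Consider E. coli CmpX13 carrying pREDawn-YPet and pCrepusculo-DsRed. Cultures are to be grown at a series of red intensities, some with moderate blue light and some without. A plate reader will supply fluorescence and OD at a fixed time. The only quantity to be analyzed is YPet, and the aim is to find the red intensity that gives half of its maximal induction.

Begin with what the reader records. Blank-corrected YPet fluorescence F is approximately the amount of cells multiplied by the signal per cell. Blank-corrected OD tracks the amount of cells, so y = F/OD estimates expression.

In principle, y could depend on both red intensity R and blue intensity B. Such a double dependence does affect DsRed in these cells, which is lower without red than with it. That matters when pCrepusculo's output is being interpreted or must be held steady.

Here only YPet enters the calculation. Red switches pREDawn on and moderate blue does not, so y(R, B) reduces to y(R), and no term for DsRed is needed.

Let y₀ be the value without red and y₁ the plateau. Fractional induction is then f(R) = (y(R) − y₀)/(y₁ − y₀). Include about 8 µW/cm² of time-averaged red, which fully activates pREDawn, to anchor the plateau.

Keep the strain as it is, fit the ordinary dose-response curve, and report the intensity at which f equals 0.5.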